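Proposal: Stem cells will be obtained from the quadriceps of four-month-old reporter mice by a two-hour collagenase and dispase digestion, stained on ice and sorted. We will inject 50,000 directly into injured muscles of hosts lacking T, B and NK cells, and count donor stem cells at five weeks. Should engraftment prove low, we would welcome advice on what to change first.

Review: Most readers would suspect rejection, but your hosts lack the lymphocytes responsible. I would look at how long the cells spend being prised from their surroundings. Living cells respond promptly to disturbance and can be compromised before an experiment starts. In one fragile human line used for electrical recording, mere pipetting raises membrane blisters that hinder electrode sealing. Your disturbance is the digest, and its effects would be misread as low donor potency.

Within 40 minutes, digestion activates p38 and JNK in these cells, diminishing survival and engraftment. Neither later chilling nor skipping culture prevents this. Include 10 µM SB202190 and 2.5 µM SP600125 from mincing to the sorter's collection tube, with one-tenth strength in harvest and wash buffers. Draw off released cells into ice-cold inhibitor buffer after 20 minutes, and give the remaining fragments just 20 more in fresh solution.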